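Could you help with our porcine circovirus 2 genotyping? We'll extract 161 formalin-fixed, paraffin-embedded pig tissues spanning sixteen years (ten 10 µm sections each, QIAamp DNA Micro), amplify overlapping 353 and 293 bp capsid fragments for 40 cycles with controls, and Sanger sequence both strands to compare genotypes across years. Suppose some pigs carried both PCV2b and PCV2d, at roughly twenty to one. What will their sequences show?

Direct Sanger sequencing works best on plentiful, intact DNA of one sequence, and it reports a consensus. A second variant generally needs roughly 15–20% of the signal to be called reliably. Yours would be about 5%, so it would need around a fourfold amplification advantage, which is unlikely if the primers match both genotypes.

Fixation and storage fragment DNA, so older blocks may fail more often, and a reaction starting from only a few intact copies could occasionally overrepresent the minor genotype. However, your amplicons are fairly short, ten sections provide substantial material, and PCV2 is usually abundant in affected tissue. Damage should also hit both genotypes alike, mainly reducing the number of usable early samples without changing which genotype dominates.

Expect those pigs to give a clean-looking sequence of the majority genotype, PCV2b if that is the twenty, in both fragments and on both strands. The minor peaks will be lost in the baseline, so the pigs will be scored as singly infected. Your comparison therefore tracks the dominant genotype per pig, and PCV2d could be circulating before you first see it. Finding those mixtures would take genotype-specific qPCR or deep amplicon sequencing.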